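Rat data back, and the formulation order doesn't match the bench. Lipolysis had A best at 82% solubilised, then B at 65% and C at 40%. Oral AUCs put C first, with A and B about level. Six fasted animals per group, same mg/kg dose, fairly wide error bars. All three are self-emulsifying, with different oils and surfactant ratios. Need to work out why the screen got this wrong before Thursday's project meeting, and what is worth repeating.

My best bet is that percentage solubilised misranked them because absorption follows free drug. Surfactant micelles in A and B may hold drug back, while C supersaturates or forms a readily redissolving amorphous precipitate. First, though, check that C really wins, using individual AUCs, confidence intervals on the ratios and dosing records. With six rats and wide scatter, it may not.

Before Thursday, measure crystalline drug solubility in each blank digest, calculate supersaturation over time, and compare C's fresh pellet with a blank under polarised light. Higher supersaturation or a noncrystalline pellet would support this explanation.

Afterwards, repeat lipolysis with a gastric step, rat-relevant dilution and lower enzyme activity, ideally measuring membrane flux. If C still trails, consider lymphatic transport or excipient effects on efflux and metabolism. Hold off on more rats until then.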